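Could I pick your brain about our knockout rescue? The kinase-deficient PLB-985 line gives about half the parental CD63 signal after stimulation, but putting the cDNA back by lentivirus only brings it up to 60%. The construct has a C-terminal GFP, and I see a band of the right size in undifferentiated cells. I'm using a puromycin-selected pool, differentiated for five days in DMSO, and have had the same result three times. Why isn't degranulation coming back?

My best bet is that too few cells still express the kinase after differentiation. Puromycin resistance doesn't guarantee expression, and promoters, especially CMV, can be silenced. Repeat the day five assay, gating CD63 by GFP intensity. Include unstimulated cells for each line and compare the rise over its own baseline, since kinase loss can lower resting CD63 too. If GFP-positive cells recover, sort them or switch to an EF1α promoter. Blot alongside differentiated parental cells to compare kinase levels.

If expression is adequate without rescue, suspect the tag, which can disrupt activity or localization. Try untagged kinase with IRES-GFP, checking that you have the myeloid isoform.

Otherwise, the line may have a clonal or off-target defect, particularly poor differentiation. Compare CD11b, total CD63 and, if you use fMLF, its receptor with parental cells in that same run. If these differ or untagged rescue fails, test a fresh knockout pool with an independent guide.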